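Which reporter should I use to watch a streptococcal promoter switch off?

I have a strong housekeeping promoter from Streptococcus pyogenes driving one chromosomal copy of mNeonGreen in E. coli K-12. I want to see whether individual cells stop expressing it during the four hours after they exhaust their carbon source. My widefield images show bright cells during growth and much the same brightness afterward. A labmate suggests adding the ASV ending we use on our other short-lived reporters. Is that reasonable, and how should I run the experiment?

Your host is E. coli, and the host's proteases determine how an ssrA degradation tag behaves. The origin of the promoter has no bearing on that, so your labmate's suggestion is sound.

ASV causes trouble when the reporter is expressed in S. pyogenes itself. There it makes single-copy mNeonGreen almost invisible by widefield microscopy, and the milder LDD ending is preferable for imaging over hours. In E. coli, ASV is an established compromise between signal and turnover, while LDD is essentially stable. Choosing LDD would leave you with the lingering fluorescence you already have.

Go ahead in the usual way.

1. Fuse the E. coli ssrA tag with the ASV ending to the C terminus of mNeonGreen, followed by a stop codon.
2. Keep your untagged strain and make a promoterless one. All three should use the same integration site, since position affects expression.
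3. Grow the cells in a defined medium with low autofluorescence. Choose an exposure at which growing tagged cells clearly exceed the promoterless cells, and keep it fixed.
4. Split an exponential culture. Give one half a translation inhibitor to which the strain is susceptible, and give the other half the solvent alone.
5. Subtract background and calculate k = −ln(F(t)/F(0))/t, where F(0) is the signal at the block and F(t) is the signal after time t. The half-life is ln(2)/k. Confirm that this gives a clear drop within four hours.
6. Image during growth, at carbon exhaustion and at least hourly afterward.
7. Repeat the block at exhaustion, because turnover may change in starved cells. Compare the treated and untreated single-cell distributions.

Untreated cells that fade like the blocked ones have stopped making detectable reporter, while those that stay clearly brighter are still making it. Your conclusions will describe this promoter's behavior in E. coli.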